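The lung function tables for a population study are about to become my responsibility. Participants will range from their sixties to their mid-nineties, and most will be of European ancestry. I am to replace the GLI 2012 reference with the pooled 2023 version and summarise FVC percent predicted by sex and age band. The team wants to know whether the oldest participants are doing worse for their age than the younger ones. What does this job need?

A quick rescore would blame my oldest participants' lungs for a shift in the denominator. GLI 2023 predicts slower late-life FVC decline and, at average height, exceeds every GLI 2012 group after about 78 in women and 91 in men. Switching there lowers percent predicted even with European ancestry. I will first compare predicted volumes and relative annual decline across our ages, sexes and heights. Then I will tabulate each age band under both GLI 2023 and GLI 2012 Other, the four-group average that preserves the earlier age trajectory.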